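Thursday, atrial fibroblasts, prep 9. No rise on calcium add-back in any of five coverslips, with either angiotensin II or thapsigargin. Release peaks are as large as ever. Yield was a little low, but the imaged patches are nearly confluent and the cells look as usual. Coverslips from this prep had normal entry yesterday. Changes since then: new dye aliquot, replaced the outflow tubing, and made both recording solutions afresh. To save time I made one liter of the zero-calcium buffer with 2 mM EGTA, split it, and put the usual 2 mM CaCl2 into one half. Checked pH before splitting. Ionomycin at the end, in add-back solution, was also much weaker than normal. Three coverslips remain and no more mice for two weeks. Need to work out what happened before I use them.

My add-back solution almost certainly has too little free calcium. I split the buffer after adding EGTA, so that half contains 2 mM EGTA and 2 mM CaCl2. They bind one to one, leaving perhaps tens of micromolar free instead of 2 mM. Binding also releases protons, and I checked pH before adding calcium, so it is probably acidic too, which further inhibits store-operated entry. That fits the weak ionomycin response, while the normal release peaks say the cells and dye are fine. Sparse mouse cardiac fibroblasts can turn myofibroblast-like and lose angiotensin II-evoked entry, but with nearly confluent patches and normal entry yesterday, the low yield isn't the cause.

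Before using another coverslip:

1. I'll measure the pH of the leftover add-back solution. A drop relative to the zero-calcium half would support this, though strong buffering could make it modest.

2. I'll remake the add-back from scratch with 2 mM CaCl2 and no EGTA, setting pH to 7.4 last, at recording temperature. Another 2 mM CaCl2 plus NaOH would rescue the old bottle, but fresh is safer with so few cells. The zero-calcium half can stay.

3. Since I changed the outflow tubing, I'll run colored solution through the chamber with a blank coverslip to check exchange time and bath level. Poor washout would leave EGTA behind and blunt the add-back.

Then I'll run one coverslip with the usual thapsigargin protocol, ending with ionomycin. If entry returns, that counts as data, and I'll use the other two the same day to keep culture age matched.

If it stays flat, I'll pipette fresh add-back directly into the bath before giving ionomycin. A rise would point to delivery. If there's still nothing, I'll try ionomycin with 10 mM calcium from a different stock, and hold the last two coverslips until I've checked the original CaCl2.

Today's five coverslips need excluding from the entry analysis, along with any calibration based on their ionomycin values, but the release data should be usable. Next time I'll make the common base without EGTA or calcium, split it, and pH each half after the additions.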